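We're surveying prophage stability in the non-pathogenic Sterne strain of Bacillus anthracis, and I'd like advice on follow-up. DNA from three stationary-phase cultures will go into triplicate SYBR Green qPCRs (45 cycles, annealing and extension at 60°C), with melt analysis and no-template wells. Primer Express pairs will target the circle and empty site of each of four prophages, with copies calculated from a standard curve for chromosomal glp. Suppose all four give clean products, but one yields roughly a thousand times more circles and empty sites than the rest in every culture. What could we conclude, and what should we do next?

Reading every target from the glp curve assumes similar primer efficiencies, so could a mismatch explain this? A thousandfold gap is about ten cycles. Over 30 cycles, 90% versus 100% efficiency produces only a roughly fivefold error. The other prophages' assays would need efficiencies near 60% to create your gap, which is implausible for short, similarly designed amplicons with clean products. Circles and empty sites also agree through separate primer pairs, in all three cultures.

You can conclude that this prophage is far more often excised than the others in stationary phase, with the exact ratio approximate. Next, sequence both junction products to define the attachment sites, and sample across the growth curve to see when excision occurs.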